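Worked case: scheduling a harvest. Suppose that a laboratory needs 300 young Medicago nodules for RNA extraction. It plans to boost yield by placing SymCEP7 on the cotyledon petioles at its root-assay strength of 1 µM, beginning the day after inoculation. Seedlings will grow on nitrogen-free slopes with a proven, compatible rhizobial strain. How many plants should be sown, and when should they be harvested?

A poor match between host and bacterium would upset any yield estimate, but this strain is proven. The weaker assumption is that a treatment keeps its effect when its route changes. The path to a target governs both the amount arriving and the time of arrival, so dose and calendar must each be established afresh.

Root-applied peptide crosses the endodermis sparingly and takes about 48 hours to reach the vasculature, and roots need that much pretreatment. Petiole application skips the crossing, which probably explains its much lower effective range. A sowing based on root-assay yields would leave this laboratory short on harvest day.

The treatment must be corrected before the arithmetic. On petioles, 1 µM makes nodules fewer and later, by an unknown mechanism, while 100 nM has no detectable effect and 10 pM to 10 nM increases them. Apply 10 µl of 10 nM, replenished daily for five days. Begin at inoculation, because the susceptible root zone is short-lived and, on limited evidence, a day's delay forfeits the gain. Pilot this against water with about 24 plants each, counting before and at day 14. Choose the day with the most young nodules, divide 300 by that day's mean per plant, and sow extra for losses.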